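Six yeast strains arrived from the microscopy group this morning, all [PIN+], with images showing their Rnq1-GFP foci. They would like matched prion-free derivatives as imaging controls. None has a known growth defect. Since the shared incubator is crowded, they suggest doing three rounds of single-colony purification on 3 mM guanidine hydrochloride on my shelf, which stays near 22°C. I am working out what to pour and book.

I should book incubator space before anything else. These strains have no reason to stay cool, and a dose that is almost innocuous at 30°C can keep healthy yeast from making colonies on my shelf. I could get growth in the thick part of each streak and nothing to pick beyond it. That would reveal nothing about their need for Hsp104, and richer medium wouldn't fix it.

If I really cannot get 30°C, I'll use the warmest suitable controlled space and calibrate there. That means pouring 0, 0.5, 1, 2 and 3 mM plates, spotting dilution series of all six plus wild type, and squeezing one wild-type set into the 30°C incubator as a medium control. I'll log sizes together, allow extra days, and calculate treated over untreated counts, adjusted for dilution.

Whichever dose is highest while still giving pickable colonies consistently gets a curing test: single-colony passages, followed by drug-free scoring of foci beside untreated lines. The sparse evidence doesn't guarantee that such a dose cures. My fallback is temporary expression of dominant-negative Hsp104.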